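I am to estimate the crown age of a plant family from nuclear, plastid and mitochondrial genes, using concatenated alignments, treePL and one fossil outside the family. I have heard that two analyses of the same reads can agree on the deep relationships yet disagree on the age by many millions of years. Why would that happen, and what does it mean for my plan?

Ages depend on branch lengths, smoothing and calibration, so the branching order cannot vouch for them. In one family at least, this setup gives ages 15–20 million years apart, far beyond the bootstrap interval.

For that family's patchy mitochondrial genes, the cause is the sample filter. Demanding about 80% of genes instead of half makes the crown roughly 30% younger, though it alters both the gaps and the taxa. Why a revised pipeline makes its nuclear and plastid crowns older is unsettled. Codon-aware alignment might be responsible, but so might gene choice, smoothing or calibration bounds.

So I need to change one thing at a time, genome by genome. Where recovery is incomplete, I will date samples holding at least 15%, 50% and 80% of genes. I will date a modest gene set with and without codon-aware alignment, fixing topology and settings. A gap wider than my interval means inspecting the alignments and trying both on the full data. Then I will vary smoothing and fossil bounds on one tree, and report the spread from whatever moves the age.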